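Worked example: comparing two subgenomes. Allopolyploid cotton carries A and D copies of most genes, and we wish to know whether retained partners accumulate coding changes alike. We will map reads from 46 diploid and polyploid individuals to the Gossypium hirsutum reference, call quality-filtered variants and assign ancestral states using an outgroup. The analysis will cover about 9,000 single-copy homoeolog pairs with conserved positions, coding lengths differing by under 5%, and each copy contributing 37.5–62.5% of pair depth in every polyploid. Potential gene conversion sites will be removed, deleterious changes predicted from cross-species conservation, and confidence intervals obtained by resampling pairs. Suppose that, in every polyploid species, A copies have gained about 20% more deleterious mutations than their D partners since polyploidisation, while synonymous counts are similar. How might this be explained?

The obvious reading is that purifying selection has been weaker on A copies. Similar synonymous counts argue against a higher mutation rate, and both subgenomes share one population history and mating system. With a working partner masking its defects, either copy can tolerate damage, but A copies appear to tolerate more. This could happen if D copies tend to be more highly expressed or supply more of the required function.

The reading would be undone if reads or sequence exchanged between partners made their differences look like new A mutations. However, the depth filter excludes most deleted, collapsed or exchanged copies, and likely conversion sites are removed. Any remaining misassignment should also inflate synonymous counts, probably more strongly, because partners differ most per site at synonymous positions. No such excess appears.

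Provided the resampled intervals exclude equality, unequal selection therefore holds: among these retained pairs, A copies have been under more relaxed constraint since polyploidisation. Expression bias is a plausible cause, though these counts do not identify it.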